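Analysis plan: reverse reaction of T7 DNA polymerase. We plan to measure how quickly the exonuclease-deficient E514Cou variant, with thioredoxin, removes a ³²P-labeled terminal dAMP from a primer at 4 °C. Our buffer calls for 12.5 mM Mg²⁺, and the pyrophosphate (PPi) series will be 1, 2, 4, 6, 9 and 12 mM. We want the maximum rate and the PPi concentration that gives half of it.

Magnesium will go in last. Mg-PPi precipitates above roughly 5 mM, so premixing would compromise the upper three concentrations, while dropping them would leave the maximum poorly defined. When Mg²⁺ starts the reaction, this enzyme gives single exponentials whose rates climb one hyperbola through 12 mM PPi, probably because the chemistry outruns precipitation.

We will combine enzyme–DNA with metal-free PPi, having confirmed that PPi does not bind without metal. Adding Mg²⁺ to 12.5 mM with 20 µM unlabeled dATP will start a single round. Timed samples will be quenched with 0.3 M EDTA, and labeled dATP measured by thin-layer chromatography.

We will repeat 12 mM PPi at 20 mM Mg²⁺, matching ionic strength, because falling free Mg²⁺ could also flatten the curve. Enzyme-free copies of both mixes will be timed for clouding at 4 °C, and only earlier samples fitted.

If the two rates differ, we will repeat the series at constant free Mg²⁺. If they agree, we will fit the unscaled rates to k = kmax[PPi]/(K + [PPi]) and report both constants as apparent.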